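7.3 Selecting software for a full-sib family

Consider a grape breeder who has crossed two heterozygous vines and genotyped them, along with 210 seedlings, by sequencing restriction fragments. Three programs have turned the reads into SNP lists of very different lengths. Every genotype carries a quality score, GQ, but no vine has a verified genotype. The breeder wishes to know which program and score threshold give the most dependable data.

Inheritance supplies the standard, provided that it is applied to each program's whole output. Excess heterozygous calls mainly create false SNPs at invariant positions. They can survive severe GQ filtering, and a comparison of shared segregating markers leaves them out.

After removing unsuitable samples, repeats and fixed alternative sites, retain positions genotyped in at least 80% of vines. Assign each a class from its heterozygote proportion, Ho, and minor allele frequency, MAF.

| Pattern | Cross | Errors |
|---|---|---|
| Ho <0.2 | AA×AA | All minor-allele calls |
| Ho 0.2–0.8, MAF ≤0.37 | AA×Aa | Minor homozygotes, inconsistent parents |
| Ho 0.2–0.8, MAF >0.37 | Aa×Aa | Homozygous parents |
| Ho >0.8 | AA×aa | Homozygous progeny, heterozygous parents |

Yield is the number of calls in the middle rows. Across GQ thresholds, plot first-row and middle-row errors separately against yield, and last-row errors against that row's calls. Prefer fewer errors at equal yield. Programs that look alike in the middle rows may differ by an order of magnitude in the first. The table does not apply to inbred lines.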